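In unshaken assays with vesicles of the anionic lipid DMPS, the α-synuclein variants E46K and G51D give less signal than wild type at 100 h but roughly 50 or more times as much at 400 h, as read by the fibril dye thioflavin T (ThT). G51D stays flat for about a week, and E46K passes through false plateaus. Stopping at the first plateau therefore misranks their eventual signals.

H50Q also starts low but surges earlier, to roughly 30 times the wild-type signal by 100 h. Slowness does not guarantee a surge: A30P remains below wild type at 400 h. Wild type and A53T level off within a day, although their fibrils keep changing.

The late rises reflect continuing aggregation, and lipid-free controls stay flat. The trigger is unknown. The brightness may reflect different dye binding rather than just more fibrils, so measure remaining soluble protein if yield matters.

These timings apply to 100 μM protein, 200 μM DMPS as 30–40 nm vesicles and 50 μM ThT in 20 mM phosphate, pH 6.5, at 30 °C. Whether surges occur with other variants, acetylated protein, related lipids, nearby conditions or apparent inhibitors isn't established. Check those cases before claiming a final ranking or no aggregation.

1. Prepare one plate with wild type, your samples and E46K or G51D as a positive control, in triplicate, with and without lipid. Foil-sealed nonbinding plates with 0.01% sodium azide are workable.

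2. Check detector headroom, since saturation imitates a plateau. First try a gain that puts the wild-type plateau below 1% of the range.

3. Read every 20 minutes for 400 h, and compare rankings at 40, 100, 200 and 400 h. Stopping at 200 h barely catches G51D rising and misses about nine-tenths of the E46K and G51D signals. Even 400 h does not prove completion.

4. If structure matters, use circular dichroism and electron microscopy at 200, 400 and 600 h, plus a starting spectrum. These reveal changes that ThT misses.

If your samples rise late, check well volume, protein integrity and the presence of fibrils. If these are sound, confirm with an independent protein preparation and run future assays past the last transition. Otherwise, fix the fault and repeat. If only the positive control rises late, future ThT runs can stop at your samples' plateau. If nothing rises late, the control has failed, so troubleshoot and repeat.

Short runs remain right for initial rates, monomer binding to vesicles, and the ThT kinetics of wild type and A53T under these conditions. To rank anything untested, run the 400 h plate first.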